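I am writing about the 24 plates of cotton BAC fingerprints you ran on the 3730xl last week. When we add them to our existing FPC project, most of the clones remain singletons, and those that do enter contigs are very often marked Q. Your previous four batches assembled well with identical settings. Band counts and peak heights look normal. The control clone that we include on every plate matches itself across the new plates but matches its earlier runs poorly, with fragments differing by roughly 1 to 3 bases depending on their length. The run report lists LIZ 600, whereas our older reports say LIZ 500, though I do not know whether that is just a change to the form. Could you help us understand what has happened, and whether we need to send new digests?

The likeliest explanation is that these plates really were run with LIZ 600, and you should not need to send new digests. Different standards give slightly different apparent sizes for the same fragment. A shift of 1 to 3 bases far exceeds the usual FPC tolerance of about 0.4 bases, which explains the singletons, the Q clones and your control results.

We will confirm this from the orange channel of the raw files, since the two ladders have distinct peak patterns. We will also check that the analysis used the matching ladder definition, because a mismatch would need only reanalysis. If the ladder is unchanged, we will look for a change in polymer or run conditions.

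If it was LIZ 600, the cleanest fix is for us to rerun any remaining labeled digest with LIZ 500, starting with one plate. Alternatively, we can fit a size-dependent correction for each dye from old and new control runs, and validate it on other clones run with both standards. New digests would be needed only if no material remains and the correction fails.

Meanwhile, please restore your project to its state before these plates were added, and keep your existing tolerance, as widening it would create false overlaps. We are sorry for the trouble.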